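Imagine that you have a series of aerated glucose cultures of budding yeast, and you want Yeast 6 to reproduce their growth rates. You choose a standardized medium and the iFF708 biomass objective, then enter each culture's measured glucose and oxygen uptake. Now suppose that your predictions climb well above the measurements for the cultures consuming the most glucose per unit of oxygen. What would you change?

Most of you would turn up ATP maintenance. But in this setup, the extra growth comes from a high-flux loop through a mitochondrial aspartate transport reaction, and charging the cell more ATP doesn't remove that loop. You'll meet the same trouble in Yeast 7 and iAZ900. Keep your glucose and oxygen constraints, because you need both to capture the bend in real growth. Then, before you think about maintenance, find reaction r_1117, set its lower and upper bounds to zero, and solve again for every culture.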